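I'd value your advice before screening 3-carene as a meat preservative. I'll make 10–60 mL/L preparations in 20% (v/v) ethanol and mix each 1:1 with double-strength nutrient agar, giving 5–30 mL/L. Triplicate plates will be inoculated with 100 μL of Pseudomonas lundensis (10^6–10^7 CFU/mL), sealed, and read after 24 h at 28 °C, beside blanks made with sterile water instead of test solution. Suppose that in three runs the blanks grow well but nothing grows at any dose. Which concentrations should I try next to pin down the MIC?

Before choosing lower doses, look at what else is in the treated plates. Mixing a preparation in 20% ethanol 1:1 with agar leaves about 10% (v/v) ethanol at every carene dose, while your water blanks contain none. Pseudomonads are generally inhibited by a few percent ethanol, and 10% is very likely enough to prevent visible growth in 24 hours by itself. Some will evaporate during pouring, but you would probably need to lose half or more, and sealing the plates retains what is left.

The blanks therefore show that the inoculum and medium are good, but they cannot attribute the inhibition to carene. You would expect this same pattern, in all three runs, if carene did nothing. If you dilute the carene further in 20% ethanol, the plates will probably stay clear all the way to zero. If you dilute the whole preparation with water, growth will return at some point, but that apparent MIC could simply be ethanol's.

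A smaller concern is that carene is volatile and poorly soluble in water. With less ethanol it will separate more readily, so the nominal dose may overstate exposure. That matters for the redesigned assay, although it doesn't explain the clear plates.

I wouldn't narrow the range yet, because these results don't even establish an MIC at or below 5 mL/L. First run carene-free plates at 0, 0.5, 1, 2, 5 and 10% final ethanol, poured and sealed identically. I expect no growth at 10%. Then disperse the carene with no more than about 1% final ethanol, or about 0.5% Tween 80, keeping the vehicle constant and confirming that it supports normal growth alone. Test a broad twofold series, such as 0.3, 0.6, 1.25, 2.5, 5, 10, 20 and 40 mL/L, with plates sealed individually. Keep the high doses, since the true MIC could lie within or above your original range.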